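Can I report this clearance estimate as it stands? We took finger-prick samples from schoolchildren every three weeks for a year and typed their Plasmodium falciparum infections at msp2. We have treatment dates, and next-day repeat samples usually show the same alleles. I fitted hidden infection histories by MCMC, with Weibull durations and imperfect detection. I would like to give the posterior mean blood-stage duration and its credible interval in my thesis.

A single locus cannot distinguish a continuing blood infection from a relapse carrying the same allele. That matters for Plasmodium vivax, where a model that allows relapses tends to cut long infections into short episodes. Both duration and time to relapse then come out too low, and the duration has to be read as a probable lower bound.

Your parasite is falciparum, however. It has no dormant liver stage, so your model has no relapse process with which to join such episodes. Go ahead and report the posterior mean and credible interval as an ordinary estimate of the duration detectable by genotyping.

The usual checks are enough. Base the detectability prior on your next-day pairs, allow for treatment and the prophylaxis that follows it, and confirm that the chains have converged. Look at the fitted Weibull shape too, because falciparum duration can be underestimated when that shape is small or detection is poor. Your repeats are reassuring about detection. If the shape is small, simulate your schedule with known durations and refit to check recovery.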